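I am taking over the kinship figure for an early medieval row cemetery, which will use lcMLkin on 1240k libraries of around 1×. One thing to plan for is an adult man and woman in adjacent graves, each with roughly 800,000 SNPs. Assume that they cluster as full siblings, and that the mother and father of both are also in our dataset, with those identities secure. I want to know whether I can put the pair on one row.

Two adults in the sibling cluster would ordinarily make me pause. With ancient genomes of middling quality, lcMLkin sometimes puts a parent and child there, even with SNP counts this good. If k0, the proportion with no allele shared by descent, were my only evidence, I would inspect ancIBD segments over 12 cM and follow up unclear results with mismatch rates in 1 Mb windows.

Here, though, I have both parents. The man is their son and the woman is their daughter, and those four secure links place the two in one generation without any help from the pair's own k0. The sibling call is just what the rest of the family predicts. Extra chromosome plots for this pair would answer a question that the pedigree already settles.

I'll do the normal checks on contamination and sample labels, and confirm that the figure shows the correct sexes and haplogroups. In the legend I'll cite the parental links alongside the lcMLkin result. Then I'll put the two on one row as brother and sister.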